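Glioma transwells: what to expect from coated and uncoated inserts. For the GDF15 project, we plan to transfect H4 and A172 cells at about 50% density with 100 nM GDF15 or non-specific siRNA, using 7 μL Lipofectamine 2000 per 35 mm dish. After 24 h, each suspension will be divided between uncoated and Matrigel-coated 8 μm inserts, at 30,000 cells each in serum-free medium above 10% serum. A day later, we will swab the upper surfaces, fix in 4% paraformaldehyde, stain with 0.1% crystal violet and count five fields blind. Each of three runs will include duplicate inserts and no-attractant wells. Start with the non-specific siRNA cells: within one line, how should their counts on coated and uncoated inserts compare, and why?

Lipofectamine with 100 nM siRNA can stress cells, and harvesting adds to that, but each suspension is split between the two insert types, so the damage is shared. Death caused by GDF15 knockdown could matter for the later knockdown comparison, but it cannot affect cells given only non-specific siRNA.

Matrigel does more than obstruct pores. It supplies laminin and some growth factors, which can help glioma cells attach and spread in serum-free medium. To reverse the comparison, attachment to the bare membrane would have to be poor and the coat too thin to impede movement. These adherent lines should attach adequately to culture-treated membranes, helped by serum proteins from below, so a continuous coat should act mainly as a barrier. Residual Matrigel also takes up crystal violet, but swabbing and counting individual cells make that negligible.

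Within either line, the control cells should give lower counts on coated inserts than on uncoated ones, with both above their no-attractant wells. Cells on bare membranes need only crawl through the pores, whereas those on Matrigel must first degrade or squeeze through matrix in the same 24 hours. The size of the gap will depend on coat thickness and the line's invasiveness.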